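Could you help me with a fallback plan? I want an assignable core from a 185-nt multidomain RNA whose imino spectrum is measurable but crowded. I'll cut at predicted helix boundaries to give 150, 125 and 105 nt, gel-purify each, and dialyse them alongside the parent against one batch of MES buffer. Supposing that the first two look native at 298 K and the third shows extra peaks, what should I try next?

Most people would first suspect a difference in pH or salt, but your shared dialysis takes care of that.

I'd look instead at the fact that your smallest construct would also be your only failure. Material left at the edge of a folding unit can spoil a structure that would form perfectly well without it. A receptor domain displayed on yeast, for instance, can be dragged down by a short greasy extension, probably through aggregation, and improve once that is trimmed off.

Your 105-mer may retain one strand of a severed helix, which would probably pair somewhere new. If you retreated to 125 nt, you could end up assigning dozens of needless residues.

Native folding can vanish and then return as an RNA gets shorter. It can also depend on one terminal nucleotide that neither prediction nor probing flags, although we don't know how common that is. So make a ladder, taking 10 nt at a time off both ends, and carry on below 105. Recombine the primers for asymmetric cuts, counting any bases added for transcription. Score every imino spectrum against the parent for both new peaks and lost core peaks. Where a longer fragment has extras and its shorter neighbour has gaps, fix one end and extend the shorter one nucleotide at a time. Keep the shortest with all the core peaks and no new ones, and confirm it by an imino NOESY overlay.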